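Dear student,

How much does a label tell you? Empty plasmid DNA from an endotoxin-free kit ought to be an inert control, yet repeated injections can slow mouse tumours. Detergent extraction largely removes the effect, so a bacterial contaminant is probably responsible.

Or take human serum, used to test how long nucleic acid drugs survive. A molecule can last a day in one serum and vanish quickly in another, because their degrading enzymes differ in activity. Both outcomes hang on something the buyer never specified. Now consider your schedule.

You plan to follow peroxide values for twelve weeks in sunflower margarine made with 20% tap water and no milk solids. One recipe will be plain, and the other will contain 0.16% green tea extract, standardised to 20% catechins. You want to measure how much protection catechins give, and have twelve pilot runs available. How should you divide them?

Six runs each would assume that the powder delivers only what you bought it for. But unlisted components enter every replicate, so repetition merely makes their effect more convincing. Your catechins correspond to the plasmid, and the other 80% to whatever accompanies it. As with serum, another source could give another answer.

Those cases cannot tell us what to look for, but here acidity is a known candidate. It changes both metal solubility and catechin stability, so you could overestimate or underestimate protection.

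A commercial tea extract can leave the water phase two or more units below what catechin chemistry predicts, near pH 4.3 against 7.8 without it. The supplier possibly adds acid as a stabiliser, though the evidence covers just one product.

Before booking runs, dissolve your lot at 8 g/L in the process water and measure its pH. If it falls, allot four runs each to plain, extract and extract-free margarine acidified to match. Confirm the match by melting samples at 80 °C and reading the separated water once it has cooled.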